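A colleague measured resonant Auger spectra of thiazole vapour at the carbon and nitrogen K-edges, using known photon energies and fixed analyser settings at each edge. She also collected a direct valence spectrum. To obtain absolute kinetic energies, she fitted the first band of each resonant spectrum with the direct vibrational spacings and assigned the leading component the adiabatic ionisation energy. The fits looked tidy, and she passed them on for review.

Using the first origin is customary, but it assumes that the origin can still be found on resonance. Nuclear motion in the core-excited state redistributes vibrational intensity, sometimes until the origin is unidentifiable even at high resolution. A tidy fit may then start on an excited level, putting kinetic energies one to a few tenths of an eV too high. Matching onsets would not help, because the edge changes as well.

She should choose the band with the most stable envelope, even at some cost in sharpness.

1. Calibrate the direct spectrum, for which the adiabatic origin is appropriate.
2. Match resolutions and overlay each isolated participator, or one-hole, band on its direct counterpart at every photon energy. Leave height and offset free so that only shape is judged.
3. Select the band that alters least while keeping a recognisable peak. This choice matters most. Make it separately for carbon and nitrogen, checking that the band stays measurable, since orbitals with little density on the excited atom give weak bands.
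4. Read that same peak's binding energy, BE_ref, from the direct spectrum. A maximum gets an adiabatic value only if the two coincide.
5. Measure its position, KE_ref, in each resonant spectrum and add Δ = (hν − BE_ref) − KE_ref to the entire kinetic energy axis.
6. Plot Δ against photon energy at each edge. A trend resembling the absorption profile suggests a moving reference. Also confirm that the distorted band has no signal below its adiabatic binding energy beyond broadening and hot bands.
7. Include the precision of BE_ref and residual shape changes in the uncertainty.

Support for this approach is qualitative and narrow, so her own overlays must decide the band. If they show a clearly identifiable origin, it remains valid. If they show no stable band, she needs a calibrant gas or off-resonance spectra taken with identical analyser settings.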